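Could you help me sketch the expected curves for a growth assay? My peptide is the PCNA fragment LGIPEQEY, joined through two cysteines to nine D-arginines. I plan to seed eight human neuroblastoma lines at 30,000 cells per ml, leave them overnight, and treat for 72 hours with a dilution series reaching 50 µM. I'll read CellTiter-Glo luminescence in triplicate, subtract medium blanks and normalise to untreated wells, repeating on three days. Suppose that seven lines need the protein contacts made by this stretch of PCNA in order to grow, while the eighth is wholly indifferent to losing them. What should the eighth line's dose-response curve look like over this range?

I first ask what separates a treated well from an untreated one, apart from the loss of PCNA contacts. It also receives nine D-arginines, two cysteines and a counterion, and normalising to untreated wells cancels none of their effects. An indifferent line could therefore still respond to the carrier.

Could the tag be toxic enough to bend the curve? Polyarginine can damage membranes, and the D form resists proteolysis, so exposure persists. But strong lysis usually needs a much longer polycation or a substantial hydrophobic face. This is a short tag on a small, acidic cargo, whose two glutamates reduce the net charge to about +7. Assuming ordinary serum-containing medium, protein binding should soften its effect further. The cysteines add at most 100 µM thiol, which will largely oxidise or exchange with the medium's cystine. To mimic a sensitive line, these features would have to remove something like half the signal by a few tens of micromolar. A modest loss at the highest dose seems much more likely than that.

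I also wonder whether the peptide preparation could distort the readout, since medium blanks would not correct for that. If it is a trifluoroacetate salt, the top dose brings roughly 0.5 mM counterion, which is small against the medium's buffering and unlikely to change ATP or luciferase output much. The detection reagent lyses the cells anyway, so uptake differences will not affect ATP recovery.

I would sketch the eighth line as essentially flat, near 100% of untreated, perhaps sagging by roughly 10–20% at 50 µM, with no IC50 reached in this range. The seven dependent lines should fall with dose, provided enough peptide gets inside. A scrambled fragment on the same tag and spacer would show whether any small dip at the top comes from the carrier.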